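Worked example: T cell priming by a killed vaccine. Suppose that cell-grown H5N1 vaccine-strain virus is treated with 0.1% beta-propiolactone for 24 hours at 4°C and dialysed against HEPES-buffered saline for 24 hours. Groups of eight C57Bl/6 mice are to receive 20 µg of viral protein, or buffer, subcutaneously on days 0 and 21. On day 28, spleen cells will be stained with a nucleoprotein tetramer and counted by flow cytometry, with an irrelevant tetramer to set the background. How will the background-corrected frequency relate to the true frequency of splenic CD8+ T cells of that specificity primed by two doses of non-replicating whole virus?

The first thing to consider is whether the response really comes from non-replicating virus, since a tetramer cannot tell how a T cell was primed and buffer controls would not reveal surviving virus. To matter, survivors would have to multiply enough to supply antigen or inflammation rivalling that from 20 µg of viral protein. That is unlikely here. A day in 0.1% beta-propiolactone in the cold is a standard, effective inactivation, and subcutaneous tissue is a poor site for an attenuated influenza strain to replicate. The usual passage test for residual infectivity is sufficient. Nor does a CD8 response imply infection, because dendritic cells can cross-present the abundant nucleoprotein in killed virions.

The other question is whether the subtraction cancels the right things. The irrelevant tetramer is applied to the same spleen cells, so any stickiness caused by vaccination appears in both measurements. With the same fluorochrome and concentration, and dead cells excluded, the mismatch should be roughly hundredths of a percent of CD8 cells, small beside a boosted response that is plausibly tenths of a percent or more. Naive cells of the same specificity are not subtracted, but they are far too rare to matter, as the buffer group should show.

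Subtraction cannot restore specific cells that fail to stain because their receptors have low affinity or have been downregulated. However, the dominant nucleoprotein response in C57Bl/6 mice, to NP366–374 on H-2Db, stains well, and seven days after the boost acute downregulation should largely have passed.

Provided the tetramer peptide matches the vaccine's nucleoprotein, the corrected frequency should be a good approximation to the true day 28 splenic frequency, probably a little low because the weakest binders are missed. You can report it as the percentage of splenic CD8+ T cells of that specificity induced by two doses of killed vaccine.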